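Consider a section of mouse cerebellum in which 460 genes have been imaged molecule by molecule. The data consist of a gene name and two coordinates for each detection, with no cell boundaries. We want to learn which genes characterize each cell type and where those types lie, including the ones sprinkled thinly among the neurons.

In a square of width w, the expected count of gene g is approximately Σₖ aₖsₖ(g), where aₖ is the amount of cell type k present and sₖ is its signature. Independent component analysis (ICA) unmixes such sums, so squares need not be pure.

However, genes must visibly covary. Counts grow as w², so relative Poisson noise scales as 1/w. Shrinking from 40 to 10 µm leaves one sixteenth of the transcripts and quadruples that noise. This probably explains why cell-sized squares can yield components describing individual genes, while 40 µm squares still recover scattered types.

The argument gives no exact threshold, so measure the symptom. Grid at 10, 20, 30, 40, 60 and 90 µm, remove squares below five transcripts, apply sctransform, and fit about 100 ICA components. Within each, define contributors by |loading − mean loading| / standard deviation ≥ 3.

Plot the proportions with one contributor and with three or fewer against w. Choose w comfortably above their steep climb, yet fine enough to distinguish the cerebellar layers.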